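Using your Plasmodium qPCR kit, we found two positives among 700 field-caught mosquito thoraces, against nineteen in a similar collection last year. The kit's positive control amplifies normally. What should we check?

Check extraction and inhibition first. The positive control shows that the reagents work, but not that your samples contain amplifiable DNA.

Take about twenty negative extracts, spike them with a small amount of positive control, and compare them with the same spike in water. A delay of more than about two cycles suggests inhibition, which a 1:5 or 1:10 dilution or column cleanup usually relieves. Run a mosquito gene alongside, comparing with last year's extracts. Late amplification without inhibition points to poor grinding, extraction or storage. Re-extract any retained material, including a known infected specimen if available.

On the same plate, retest last year's positives and a dilution series of the control, since a strong control can hide lost sensitivity. If the dilutions perform poorly, try fresh reagents and send us the lot numbers and run files. If only the old positives fail, consider degradation or contamination last year, especially if they originally amplified late. Confirm that the cutoff is unchanged and that abdomens were removed both years.

If everything passes, the fall from 2.7% to 0.3% is probably real, as it is too large to blame comfortably on chance. Compare species, sites, collection dates, trapping methods and recent vector control. A catch dominated by young females can contain very few sporozoite carriers. If none of these explains it, compare temperature records, since sustained heat above about 28 °C can stop established P. falciparum gut infections from reaching the glands in Anopheles gambiae, though how much this matters in the field is uncertain.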